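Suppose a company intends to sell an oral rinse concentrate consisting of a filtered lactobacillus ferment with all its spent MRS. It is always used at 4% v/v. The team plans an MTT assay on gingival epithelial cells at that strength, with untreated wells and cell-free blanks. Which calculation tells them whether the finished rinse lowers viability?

After blank subtraction, let U be the untreated signal and P the product signal. If B is the signal that broth alone would give, then P/U = (B/U) × (P/B). Isolating bacterial activity would require P/B at a dose where B/U is about 0.9 or more, since MRS itself can injure cells. Here, however, the customer receives broth and bacterial products together at a fixed strength. Both factors count, and B cancels. The team should test 4% as planned and report 100 × P/U for the finished rinse.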